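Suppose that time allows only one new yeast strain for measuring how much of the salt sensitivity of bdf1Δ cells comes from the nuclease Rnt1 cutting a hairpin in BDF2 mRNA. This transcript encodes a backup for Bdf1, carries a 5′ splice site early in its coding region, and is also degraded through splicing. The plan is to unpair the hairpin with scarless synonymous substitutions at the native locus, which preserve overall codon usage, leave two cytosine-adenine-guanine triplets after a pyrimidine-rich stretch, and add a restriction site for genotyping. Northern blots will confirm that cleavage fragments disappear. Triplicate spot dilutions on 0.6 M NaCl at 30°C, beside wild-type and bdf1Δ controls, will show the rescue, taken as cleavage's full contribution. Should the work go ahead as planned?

For the rescue to measure cleavage, the substitutions must remove cutting without otherwise changing BDF2 output. Would they alter the protein or its translation? The amino acids are unchanged, overall codon usage is preserved, and the native promoter remains, so I expect little effect. Could cleavage persist? The Northern blots address that directly.

What else could the new bases signal? A cytosine-adenine-guanine triplet after a pyrimidine-rich stretch is the pattern of a 3′ splice site. In most yeast coding regions that would be harmless, because there is no donor upstream. But BDF2 has an early 5′ splice site and already engages the spliceosome, so it has a usable branch point too. The design leaves two candidate acceptors, and unpairing the hairpin makes them more accessible. Whether they are used depends on their position relative to a branch point, which I have not been given.

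Would their use distort the answer? Splicing to either would remove coding sequence and probably destroy the message's function. Transcripts spared by Rnt1 could then be lost through an artificially strengthened second route. The cleavage fragments would still disappear, so the Northern would seem to confirm success, while Bdf2 rose less than it should. A weak rescue would then be misread as a small contribution from cleavage, with no second strain to expose the mistake.

Is ordinary splicing a problem as well? No, because any spared RNA taken by the existing pathway is part of the true net effect of losing cleavage. Spot dilutions are coarse, but triplicates with both controls can show a sizeable rescue.

I would not build this version. Extra splicing is a credible risk, though far from certain, and it is cheap to avoid now. I would choose different synonymous changes that unpair the hairpin without leaving acceptor-like motifs, including within the restriction site. Then I would check by RT-PCR under salt stress that the strain makes no new spliced products before attributing the rescue to cleavage.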